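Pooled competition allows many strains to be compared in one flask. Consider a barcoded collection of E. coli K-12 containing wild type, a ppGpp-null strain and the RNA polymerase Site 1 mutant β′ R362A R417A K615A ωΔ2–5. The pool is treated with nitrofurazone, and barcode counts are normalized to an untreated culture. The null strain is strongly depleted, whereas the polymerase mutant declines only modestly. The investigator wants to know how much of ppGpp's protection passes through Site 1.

Barcode depletion reflects both a site's importance and how completely the mutation disables it. This allele, designed from low-resolution structures, mainly removes phosphate contacts and spares guanine recognition. Its mild phenotype can therefore hide a dominant route, plausibly through residual binding.

Add β′ K615A I619A D622A Q623A, with ω intact, to the pool. This disrupts the guanine pocket, so expect sensitivity approaching the null's. Before interpreting either mutant, titrate purified elongation complexes against radiolabeled ppGpp, using wild type as the positive control. Estimate the site's contribution only from an allele that has lost binding.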